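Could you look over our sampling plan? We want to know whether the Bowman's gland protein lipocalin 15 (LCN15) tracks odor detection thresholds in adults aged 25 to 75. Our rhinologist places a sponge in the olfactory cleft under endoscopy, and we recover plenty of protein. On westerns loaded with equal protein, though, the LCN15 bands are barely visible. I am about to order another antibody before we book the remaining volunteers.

The telling detail is that you have abundant protein but little gland marker. Olfactory mucosa is patchy and deep, so even a well-placed sponge probably absorbs mostly respiratory mucus. Neither the endoscopic view nor the yield establishes the source.

Before changing antibodies, switch to a small head-down lavage. Have each volunteer kneel with their forehead on the floor, instill 1 mL of 37°C saline into one nostril, and wait one minute. Catch the drainage as they stand, freeze it immediately in liquid nitrogen, and store it at −80°C.

The fluid will be dilute, but expect roughly ten times more LCN15 per unit protein. Start with about 2 µg of protein per lane. For quantification, divide ELISA LCN15 by total protein, which cancels the saline. Include age in your analysis, because this ratio tends to be lower in older people even when smell is normal.

The evidence is limited, so first try lavage and sponge in opposite nostrils of a few volunteers and compare equally loaded lanes.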